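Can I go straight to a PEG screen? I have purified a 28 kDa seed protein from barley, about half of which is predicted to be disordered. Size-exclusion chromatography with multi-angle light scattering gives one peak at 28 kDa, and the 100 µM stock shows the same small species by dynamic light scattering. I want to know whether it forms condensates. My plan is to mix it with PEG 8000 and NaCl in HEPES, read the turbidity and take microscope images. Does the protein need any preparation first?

Your plan is fine as it stands. Extra preparation matters when a protein purifies as stable rings, barrels or filaments. Its flexible regions can then be tied up in the assembly, and PEG clumps the intact particles even though the free subunits could form droplets. Such proteins are first dissociated with just enough urea to release the subunits without unfolding their cores.

Your measured mass equals that of one chain, and the concentrated stock agrees. There is nothing to take apart, and urea would only weaken the interactions you want to detect.

Mix the stock directly with buffered PEG and salt. Try 10% (w/v) PEG 8000 and 100 mM NaCl across a protein dilution series, then vary the salt. Include protein without PEG and a blank without protein. Read turbidity at 350 nm after five minutes, and image after fifteen, since cloudiness alone cannot distinguish droplets from precipitate. If you find spheres, look for fusion or photobleaching recovery before calling them liquid. If you find irregular clumps, report aggregation under those conditions.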